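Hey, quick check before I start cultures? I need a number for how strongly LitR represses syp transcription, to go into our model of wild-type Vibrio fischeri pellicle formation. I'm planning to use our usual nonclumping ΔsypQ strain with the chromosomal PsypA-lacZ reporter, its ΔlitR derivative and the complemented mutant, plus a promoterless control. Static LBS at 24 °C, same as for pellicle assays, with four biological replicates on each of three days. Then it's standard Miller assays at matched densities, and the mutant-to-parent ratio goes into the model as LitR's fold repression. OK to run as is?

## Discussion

Is the reporter itself a worry? Not much. It is chromosomal, the promoterless strain gives background, and complementation ties the effect to litR. The replication is ample. Removing clumps also makes optical density and pipetting trustworthy.

But which cells end up in the assay? In a static culture that forms a pellicle, Syp polysaccharide helps hold cells together at the surface. They are crowded and close to air. Without SypQ, that population should largely be missing. You would mostly sample dispersed cells from the oxygen-poor liquid. The medium and temperature match, but the cells live in different conditions.

Would LitR care? I think it could. Its level follows quorum signals, and those depend on local crowding. Matching bulk density does not reproduce the density inside an aggregate. Blocking polysaccharide assembly might also feed back on syp transcription, though I am less sure of that.

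Doesn't the ratio cancel all this, since both strains lack sypQ? Only if the deletion changes both by the same factor. I can't assume so. With sypQ intact, losing LitR should alter how many cells join the pellicle. And a change in quorum signal can act through LitR only in the strain that has it. You could get a very repeatable number that describes the wrong population. I consider that a real risk, though I can't predict its size or direction with confidence.

So I would not put this ratio into the model yet. Add the reporter parent and ΔlitR mutant with sypQ intact, and assay pellicle and underlying liquid separately at the stage you model. Lyse the samples thoroughly and normalise all strains to total protein, since clumps spoil optical density. If the ratios agree with ΔsypQ, keep your convenient strain. Otherwise, use the values from the intact background.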